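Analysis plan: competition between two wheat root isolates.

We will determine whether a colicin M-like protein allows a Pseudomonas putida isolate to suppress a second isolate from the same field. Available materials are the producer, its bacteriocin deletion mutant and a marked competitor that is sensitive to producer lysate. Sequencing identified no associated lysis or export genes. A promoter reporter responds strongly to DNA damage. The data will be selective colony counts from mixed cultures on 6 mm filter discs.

Rationale. The primary condition will be drying followed by regrowth. Mitomycin C or UV could give a false negative, because an induced protein may remain inside the cells. Drying can release it. This expectation comes from syringacin M and is unconfirmed for our isolates.

Procedure. Washed cultures at OD600 0.01 will be mixed 1:1, pairing the competitor with each genotype. Discs carrying 5 µL will grow for 16 hours at 28°C on King's B with a 0.5% agar, 1 mM CaCl₂ overlay. They will dry off the agar for 4 hours at room temperature and about 33% relative humidity, then regrow unrinsed on fresh plates until 48 hours after spotting. Both mixtures will have undried controls.

Endpoint. Within each treatment, we will calculate S = log10(competitor CFU with mutant / competitor CFU with producer). Positive S after regrowth, with undried S near zero, will support drying-dependent suppression. A simple dried versus undried comparison would confound bacteriocin activity with death from water loss.

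Checks. Discs sacrificed before and after drying should show roughly 99% producer loss, and both genotypes should recover equally. A null result will prompt immunoblotting of cell-free washes for tagged bacteriocin.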